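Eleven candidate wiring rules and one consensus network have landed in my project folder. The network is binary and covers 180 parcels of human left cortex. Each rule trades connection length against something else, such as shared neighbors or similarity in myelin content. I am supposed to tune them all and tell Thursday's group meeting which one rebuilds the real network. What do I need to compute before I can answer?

My first instinct is to sort by max(KS), the worst Kolmogorov–Smirnov distance over degree, clustering, betweenness and edge length. But that ignores which parcel holds which value. A model of human cortex can score as well as one person does against another while misplacing hubs and missing over 90% of long edges within the hemisphere.

So I need location measures too. I'll grow 100 networks per fitted rule, matching our nodes and edge count, and take the Spearman correlation of model and real degrees. For edges under 30, 30–90 and over 90 mm, I'll calculate the share of real ones recovered and the share of generated ones that are false.

Myelin also needs competition, since smooth noise can score as well as biology. I'll fit distance alone, plus similarity from 20 random maps, each neighbor-averaged five times. Pairs of our participants, at matching parcellation and density, will supply reference values for max(KS), Jaccard overlap and degree correlation.

On Thursday I'll back a rule only if its placement beats both baselines and approaches those pairs. I'll present the other low scorers as matching distributions.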